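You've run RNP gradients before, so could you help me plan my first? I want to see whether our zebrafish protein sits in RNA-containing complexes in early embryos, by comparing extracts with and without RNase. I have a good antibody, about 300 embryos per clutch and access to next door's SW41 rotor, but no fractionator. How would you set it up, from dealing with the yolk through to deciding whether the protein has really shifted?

I'd split one extract across two gradients and fractionate by hand.

- Dechorionate 300 staged embryos, deyolk by gentle pipetting in calcium-free Ringer's, and pellet at 300 g.
- Lyse in 500 µL of cold 20 mM Tris pH 7.5, 100 mM KCl, 5 mM magnesium chloride and 0.5% NP-40 with protease inhibitors. Clear at 10,000 g, saving the pellet to check losses.
- Give half RNase A (100 µg/mL) and half RNase inhibitor for 20 minutes at room temperature.
- Spin 10 to 50% sucrose gradients at 35,000 rpm for three hours at 4 °C.
- Pipette twelve equal fractions from the top, TCA precipitate and blot.

Trust a shift of at least two fractions in three clutches, with PABP moving and GAPDH staying put. If your protein stays on top, try 5 to 25% overnight. If it stays heavy, repeat both arms at 450 mM NaCl during digestion before calling it RNA-independent, since compact particles may shield their RNA until salt loosens them.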